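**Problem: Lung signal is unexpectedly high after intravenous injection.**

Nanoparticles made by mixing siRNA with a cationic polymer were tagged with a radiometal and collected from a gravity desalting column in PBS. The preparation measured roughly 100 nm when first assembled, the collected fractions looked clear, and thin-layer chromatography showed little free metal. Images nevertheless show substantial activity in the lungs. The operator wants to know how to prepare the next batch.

**Usual first attempt:** Most people repeat the purity test or run another column. Purity does not reveal size, however, and desalting can itself generate micron-scale aggregates capable of sticking in pulmonary capillaries.

**Remedy:** Combine the fractions in which particle signal and activity coincide, then push them through a sterile 0.22 µm PVDF syringe filter. Expect to keep around four fifths of the material. Assay activity and particle concentration in what comes through, and set the volume to dose per kilogram × body mass ÷ that concentration. Verify that this meets both injection limits and imaging needs.

**Verification:** Using stable metal, follow size through labeling, desalting and filtration. Accept a single final peak with a polydispersity index below about 0.3. An agarose gel should show siRNA release with heparin and none without it.

**Limits:** Do not filter a main population near 200 nm. Excess chelator can cause that enlargement, so try lowering its loading. Support comes from one particle platform, and reduced lung uptake is inferred, so check recovery and size for your formulation.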